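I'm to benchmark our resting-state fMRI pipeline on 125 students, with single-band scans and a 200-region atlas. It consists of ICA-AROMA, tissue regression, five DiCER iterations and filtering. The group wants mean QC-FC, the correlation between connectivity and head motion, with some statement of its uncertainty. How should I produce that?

One early step makes an arbitrary choice that everything afterwards inherits. Checks made beneath such a choice can agree while missing how much it matters. In evolutionary genetics, several small sets of species can all support weak gene flow, only for support to vanish in a fuller analysis, for reasons still uncertain.

My arbitrary choice is ICA's random start. If I simply bootstrapped students from one run, I'd quote too tight an interval around a value that might be off either way.

ICA-AROMA's variability persists at cohort level and grows through DiCER, enough to flip the sign of the mean. So I'll hold minimal preprocessing constant and rerun from the ICA onward with about ten recorded seeds, recalculating all regressors each time. Each run gets its own QC-FC, and the group gets the mean, minimum and maximum.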